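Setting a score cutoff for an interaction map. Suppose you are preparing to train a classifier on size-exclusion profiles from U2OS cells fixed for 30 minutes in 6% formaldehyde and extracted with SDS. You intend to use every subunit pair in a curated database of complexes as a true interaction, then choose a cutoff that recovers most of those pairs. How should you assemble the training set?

Restrict it to complexes that survive this preparation. A database describes assemblies in cells, whereas these profiles show the 28S mitoribosome entirely as monomers and Complex I largely so. Large complexes weigh heavily, because n subunits supply n(n − 1)/2 pairs. Thirty subunits alone contribute 435, and loosening the cutoff to recover dissociated pairs would admit false interactions.

1. Remove pairs within the 28S subunit and within Complex I from the positives. Keep them out of the negatives too, since their elution does not show that they were apart in the cell.
2. Seed the positives with known survivors, such as exocyst, prefoldin, eIF3 and MICOS.
3. Admit other complexes individually. Where survival is uncertain, blot a subunit in fixed and unfixed lysates without reversing crosslinks, and require a shift to high mass. Do not filter by compartment, since a role for matrix location is unproven.
4. Obtain 28S interactions from native extraction and size-exclusion chromatography, and include a mild detergent for native Complex I.

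Train on the confirmed survivors and set the cutoff with a held-out portion of them.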